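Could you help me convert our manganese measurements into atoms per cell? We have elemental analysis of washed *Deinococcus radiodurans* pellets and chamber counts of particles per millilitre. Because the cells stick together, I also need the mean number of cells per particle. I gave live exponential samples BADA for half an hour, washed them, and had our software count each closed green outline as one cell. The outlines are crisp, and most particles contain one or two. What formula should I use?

Recount the cells before converting anything. With this labeling, *D. radiodurans* has a green outer wall but essentially dark septa, even after a recent division. One outline can therefore enclose two sisters. Your count is probably low, and manganese per cell would be doubled if every outline hid a pair.

1. Grow cultures as you did for the pellets. Give them about 30 µM BADA for 15 minutes at 30 °C, add 15 µM Nile Red for another 15 minutes, and wash.
2. Image at once and view the channels separately. Nile Red diffuses through membranes, so it should reveal partitions missing from the green image.
3. Segment on red. Count compartments separated by a complete septum as two cells, and a compartment with partial ingrowth as one.
4. Calculate atoms per cell as moles of manganese × 6.022 × 10²³ ÷ (particles per mL × mL pelleted × cells per particle).

Evidence for the dark septa is limited, and faint labeling is possible. Compare red and green counts in the same fields to find your actual error.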